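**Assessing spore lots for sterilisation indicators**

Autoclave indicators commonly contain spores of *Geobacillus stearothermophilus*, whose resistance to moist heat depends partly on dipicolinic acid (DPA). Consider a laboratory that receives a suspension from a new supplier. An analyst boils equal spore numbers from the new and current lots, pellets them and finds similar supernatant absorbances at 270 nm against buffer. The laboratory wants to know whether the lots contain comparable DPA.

Pair each lot's boiled sample with an equal, unboiled one kept at 37°C, and subtract the latter's supernatant A270 from the former's. Other substances absorb at this wavelength, so even spores nearly empty of DPA may read high, heated or not. Matching totals therefore cannot demonstrate matching contents.

Verify the difference by adding terbium chloride to both supernatants and measuring fluorescence against DPA standards, exciting at 270 nm and detecting at 545 nm. Accept this result when added DPA is recovered. The interference has uncertain prevalence outside *Clostridium difficile*, so test unfamiliar material.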